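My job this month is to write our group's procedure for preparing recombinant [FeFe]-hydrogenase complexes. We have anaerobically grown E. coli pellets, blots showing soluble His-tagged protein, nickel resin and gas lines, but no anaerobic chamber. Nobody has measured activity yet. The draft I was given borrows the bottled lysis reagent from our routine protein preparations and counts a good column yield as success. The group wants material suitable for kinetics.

Kinetics needs working enzyme, and yield will not tell me whether I have any. A closed tube of detergent sounds protective, yet it can give a purifiable complex with dozens of times less activity. I will specify sonication, since nitrogen-saturated solutions and argon-flushed samples can suffice without a chamber.

The buffer has to travel with the method, because its additives may explain some of the advantage. Mine will contain 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT, lysozyme and DNase I, with 2 mM FMN for flavin-bearing complexes. For 50 mL, I will start with 20 minutes of five-second pulses spread over 40 minutes, at about 20% amplitude and under 10 °C. Clarification and loading will follow without delay.

Success will mean hydrogen-dependent benzyl viologen activity per milligram, checked before and after the column and confirmed by hydrogen evolution.

I am generalising from a single enzyme, so anyone preferring detergent can validate it on half a pellet with matched additives. Each new enzyme also gets tested with and without fresh dithionite, on resin that tolerates it.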